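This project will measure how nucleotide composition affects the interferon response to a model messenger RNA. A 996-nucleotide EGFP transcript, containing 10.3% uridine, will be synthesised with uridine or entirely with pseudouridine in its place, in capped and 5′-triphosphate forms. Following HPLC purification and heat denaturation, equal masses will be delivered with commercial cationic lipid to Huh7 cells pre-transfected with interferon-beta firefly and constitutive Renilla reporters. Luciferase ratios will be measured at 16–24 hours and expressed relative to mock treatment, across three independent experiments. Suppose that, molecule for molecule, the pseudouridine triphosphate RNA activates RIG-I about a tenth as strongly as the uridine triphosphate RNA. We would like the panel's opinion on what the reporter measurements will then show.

Let's follow the RNA from tube to luminometer. Uridine and pseudouridine have the same mass, so equal masses give equal molecule numbers. HPLC removes most double-stranded by-products, and brief heating loosens structure while leaving the triphosphate largely intact. The lipid binds the same phosphate backbone in both RNAs. Delivery would have to favour the modified RNA about tenfold to erase the difference, which is implausible with only a tenth of the bases changed.

Next we have the reporters. Uridine RNA can activate PKR more strongly and reduce translation, including that of Renilla. Firefly is translated in the same cells, so much of this cancels, although Renilla made beforehand makes the correction imperfect. The uncapped RNAs yield little EGFP to compete for ribosomes. We would expect a modest distortion, and raw Renilla values would expose a large one.

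Finally, the lipid and reporter plasmids contribute some background, while a purified, uridine-poor transcript may be only a moderate agonist. That limits the visible ratio. For illustration, if uridine RNA gives 20 times mock, a tenth of its induced signal reads as 2.9 times mock. The contrast would disappear only if the uridine RNA itself barely responded, which is unlikely for a transfected triphosphate transcript.

We should therefore see clear induction by the uridine triphosphate RNA and much less by its pseudouridine counterpart, roughly a tenth of the signal above mock if the response is unsaturated. Both capped forms should be low, with the capped pseudouridine RNA at or near mock.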